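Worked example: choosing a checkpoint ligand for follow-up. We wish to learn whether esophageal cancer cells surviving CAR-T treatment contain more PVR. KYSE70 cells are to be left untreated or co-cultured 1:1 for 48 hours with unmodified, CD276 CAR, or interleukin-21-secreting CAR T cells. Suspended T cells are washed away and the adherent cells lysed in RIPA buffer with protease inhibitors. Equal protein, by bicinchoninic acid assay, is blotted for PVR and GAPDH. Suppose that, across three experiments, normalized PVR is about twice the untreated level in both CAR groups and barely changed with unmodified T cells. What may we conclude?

The lysate comes from whatever remains attached, which may include T cells bound to their targets, especially in the CAR wells where many tumor cells have died. Could that change in composition create the increase?

Residual T cells contribute total protein and GAPDH, but even when activated they generally carry much less PVR than carcinoma cells. They would therefore lower the ratio and understate a rise. All groups are harvested alike, and RIPA lysis of adherent cells recovers both surface and internal PVR. The nearly unchanged signal with unmodified T cells also shows that co-culture and washing alone do not double it.

We may conclude that KYSE70 cells surviving either CAR-T treatment contain roughly twice as much total PVR, relative to GAPDH, as untreated cells, with no evident additional effect of interleukin-21 secretion. This could arise through induction or through preferential survival of PVR-rich cells, and either answers the question posed. PVR is a sound choice for follow-up, beginning with surface staining and testing whether blocking its interaction with TIGIT improves killing.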